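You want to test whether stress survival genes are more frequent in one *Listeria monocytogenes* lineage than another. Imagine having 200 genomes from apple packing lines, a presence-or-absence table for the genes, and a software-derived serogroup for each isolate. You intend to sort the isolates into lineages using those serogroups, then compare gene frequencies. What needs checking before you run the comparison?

Check the grouping first, because every frequency depends on it. Some lineage III strains carry ORF2819 and consequently type as IIb. Sorting by serogroup credits their genes to lineage I and removes them from lineage III, which can create or conceal an association. Although most IIb clones on apple packing lines are lineage I, one frequently sampled exception can distort the comparison. Rerunning the serogroup software will only find the marker again.

1. Obtain core-genome multilocus sequence typing profiles for the 200 genomes and for references from each of the four lineages.
2. Count allele differences between every pair and construct a neighbor-joining tree.
3. Label isolates by the references they group with, overruling the serogroup where necessary. Keep the marker results as a separate variable.
4. For each gene, divide the number of carriers in a lineage by the number of isolates placed in that lineage.

Leave any unplaced isolates out of the denominators and state how many there are. Run the stress gene comparison on the groups defined by the tree.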